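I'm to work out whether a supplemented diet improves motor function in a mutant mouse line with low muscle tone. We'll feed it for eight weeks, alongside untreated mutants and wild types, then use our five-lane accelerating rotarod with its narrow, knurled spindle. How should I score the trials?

The obvious readout, time aboard, rewards more than one ability, and a group with extra of one can seem better at the other. I'm reminded of drug pairs that look toxic because their targets sit near toxicity genes in a network, possibly just because well-connected targets sit near everything.

My extra contributor is clinging. If the diet only helps mice hang on, fall times could have me announcing restored coordination. If I stop at the first passive rotation, I could miss both the mutant deficit and its rescue.

I'll film each trial to the fall or 300 seconds, recording the first full rotation, the end time and the rotation count. Then I'll compare walking time and remaining time across all three groups. Longer walking would fit better coordination, while gains only afterwards would suggest more ability or willingness to hold on.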